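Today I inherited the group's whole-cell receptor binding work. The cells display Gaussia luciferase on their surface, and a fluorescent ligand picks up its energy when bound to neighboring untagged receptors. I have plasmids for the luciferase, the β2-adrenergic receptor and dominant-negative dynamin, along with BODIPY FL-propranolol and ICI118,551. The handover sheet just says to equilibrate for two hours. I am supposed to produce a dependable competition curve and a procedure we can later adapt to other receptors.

I should do the two-hour incubation on ice, even with the dynamin mutant present. It would be easy to assume that blocking endocytosis fixes the surface receptor count, but outward traffic can continue, and more receptors near the luciferase means more BRET. At room temperature, low doses of this inverse agonist raise the signal before higher doses bring it down, so I could not trust a fitted midpoint. Whether externalization really causes the rise is untested, but cold removes it.

Here is my order of work.

1. I will transfect about 20 parts receptor plasmid to 1 part luciferase and 5 parts mutant dynamin. I need good expression, because the tracer adds only about 0.01–0.03 to the ratio.
2. I will set out the competitor series with 300 nM tracer in HEPES-buffered saline, alongside tracer-free, tracer-only and saturating-competitor wells. The plate then spends 2 hours on ice.
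3. With the reader ready, I will add 5 µM native coelenterazine to the unwashed wells and record 530 nm over 480 nm. A 27 °C chamber is acceptable if I am quick.
4. I will subtract the tracer-free ratio and call tracer alone 100%. Any repeatable overshoot at low doses stays on the plot, with no plateau constraint to disguise it.
5. If the decline is monotonic, I will fit one site, expecting an IC50 of roughly 10 nM. Ki = IC50/(1 + [tracer]/Kd), so I also need a cold Kd.
6. I will check that extra incubation time leaves the IC50 alone and record the temperature, because chilling slows binding and may shift affinity.

The problem is established only for this receptor and competitor. AT1 and EGF receptors, for example, give ordinary curves at room temperature. For each new pair I will therefore run one plate cold and one on the bench. If a rise vanishes on ice, I will use ice. If it remains, I will look for optical interference using cells without transfected receptor.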